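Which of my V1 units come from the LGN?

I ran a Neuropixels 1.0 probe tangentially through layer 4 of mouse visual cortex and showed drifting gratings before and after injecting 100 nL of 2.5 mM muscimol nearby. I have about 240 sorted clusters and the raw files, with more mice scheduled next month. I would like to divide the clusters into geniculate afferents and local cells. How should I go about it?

Best answer: Look for units that keep some firing while their neighbors go almost silent. Cortical muscimol can remove about 80% of a thalamic axon's spikes, so requiring an unchanged rate could put most of your afferents in the cortical pile.

1. Revisit your curation. Restore clusters rejected only for being small, multipeaked, widely spread or automatically labeled multiunit. Axonal troughs are roughly half the size of somatic ones.

2. For each unit, average the raw spike band on every channel, using up to 50,000 spikes. Correct the channel sampling offsets, plot several milliseconds, and clip the scale near 5 µV. You want a brief spike followed by a second peak that lasts over 1 ms and covers more than 10 channels. A narrow spike is insufficient.

3. Keep only stretches of the probe where cortical cells nearly stopped, and drop units whose waveforms changed.

4. Report the remaining rate and the retained fraction, which is the rate after divided by the rate before. Think roughly 0.2 for axons and 0.02 for local cells. Units vary widely and there is no validated cutoff, so compare each with its neighbors in that session.

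5. Call a unit a putative axon if it has both the second peak and residual firing. Leave conflicts unclassified, because an incompletely silenced local cell also keeps spiking.

6. In the next mice, follow muscimol with 100 nL of 100 µM tetrodotoxin in the LGN. The leftover firing should vanish, which confirms the label.

As supporting evidence, axons should cluster around layer 4 and have lower Fano factors (spike-count variance divided by mean) across grating repeats.

Results differ among labs, and the reason for the axonal drop is unsettled. Check its size in your hands by going back to the retained fractions of your confirmed axons.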